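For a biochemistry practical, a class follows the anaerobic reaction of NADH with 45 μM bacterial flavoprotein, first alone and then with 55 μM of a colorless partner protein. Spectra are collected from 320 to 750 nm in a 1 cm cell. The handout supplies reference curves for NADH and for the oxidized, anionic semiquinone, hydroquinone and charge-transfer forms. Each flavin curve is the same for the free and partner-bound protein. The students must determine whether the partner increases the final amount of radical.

Fit both reactions with the supplied curves, and compare the semiquinone concentrations directly.

**Question 1. When would this comparison be unsafe, and why is it sound here?**

It is unsafe when association changes the flavin's spectrum. A partner can make each semiquinone absorb less while causing more to accumulate, so free-protein curves undercount the product. How widely this happens is unknown, since the evidence is limited to one pair of proteins. For an uncharacterized pair, you would mix previously prepared semiquinone with the partner, compare the result with the summed separate spectra, and measure yields with and without partner by calibrated electron paramagnetic resonance.

In this practical, every flavin form has the same curve whether free or bound. A radical therefore contributes equal absorbance in either cuvette, and those extra measurements are unnecessary.

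**Question 2. How is the partner's effect calculated?**

Begin by subtracting the blank and confirming that the spectra have stopped changing. Model each final spectrum as the sum of five terms, one for NADH and one for each flavin form. Each term is extinction coefficient × concentration × 1 cm. Find the best nonnegative concentrations, requiring the four flavin forms to add up to 45 μM, and inspect the residuals for unexplained bands.

Then calculate yield = semiquinone concentration/45 μM. The partner's effect is the yield with partner minus the yield without it. Judge that difference against its uncertainty from replicate reactions.

**Question 3. Could a student skip the fit and compare only the readings at 377 nm?**

No, because several species absorb there. Making semiquinone raises the reading, whereas using up NADH and making hydroquinone lower it. Two cuvettes can thus read alike while holding different amounts of radical. The species have distinct shapes across the full wavelength range, which lets the ordinary fit tell them apart.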